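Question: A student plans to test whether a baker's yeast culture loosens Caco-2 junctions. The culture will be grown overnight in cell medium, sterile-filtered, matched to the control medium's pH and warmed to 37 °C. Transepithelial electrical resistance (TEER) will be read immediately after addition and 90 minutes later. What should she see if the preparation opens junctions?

Model answer: Acidification by the culture is an obvious concern, but pH is matched. Comparing an addition with plain medium can also confuse its specific action with its mere presence. Similarly, omitting antibodies from a staining control conceals that mast cells bind even irrelevant ones.

Live yeast pose such a problem, lifting TEER for roughly six hours, possibly by collecting on the monolayer, and masking leaks that need a tracer to reveal them. However, that requires yeast cells in the insert, and filtration removes them.

TEER is therefore suitable. She should take both readings as planned and compare the change with that in medium controls. If junctions open, resistance should fall relative to those controls.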